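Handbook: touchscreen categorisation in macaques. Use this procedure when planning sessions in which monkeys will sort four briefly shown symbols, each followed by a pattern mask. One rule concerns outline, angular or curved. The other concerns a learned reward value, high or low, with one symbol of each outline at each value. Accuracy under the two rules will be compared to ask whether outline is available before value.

The usual practice is to calibrate mean accuracy, which can conceal poorly visible symbols. In experienced humans viewing 1, 3, 7 and 9 under an O, T and X mask, the judgement grouping the hard digits typically wins. Check for this in monkeys.

1. Interleave about 50 present/absent trials per symbol with 50% blanks at a mid-range interval, so that visibility is measured directly.
2. Compare detection between each rule's two groups. Keep identical settings if narrow confidence intervals show similarity, and add trials if they are wide. This reveals imbalance without explaining any gap.
3. If one group is harder, run detection and both rules at about seven intervals spanning chance to ceiling, to constrain the curves.
4. Fit each animal's accuracy as s+(1−s)g, with s = 1−exp(−(interval/α)^β). Use one α per symbol, another for blanks, a common β and per-task guessing to set g. This lets visibility alone produce a gap.
5. Refit with α per task as the rival account. If the symbol model's AICc is over 10 lower, report that processing need not differ. Otherwise, record the gap as unexplained.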